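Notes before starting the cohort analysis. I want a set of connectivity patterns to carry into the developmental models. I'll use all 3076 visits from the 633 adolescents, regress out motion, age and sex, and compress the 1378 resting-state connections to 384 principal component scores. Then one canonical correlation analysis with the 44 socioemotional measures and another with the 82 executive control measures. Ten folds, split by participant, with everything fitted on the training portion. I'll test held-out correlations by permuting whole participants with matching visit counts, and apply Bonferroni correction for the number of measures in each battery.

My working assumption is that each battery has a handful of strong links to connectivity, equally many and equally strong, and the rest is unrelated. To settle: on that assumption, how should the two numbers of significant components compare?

The two counts should be about equal, each close to the number of true links. If they differ slightly, executive control is the more likely to come up short.

The executive analysis can return 82 components against 44, so could it collect more significant ones just by being bigger? That would be a concern if I judged the training correlations at face value. With 384 connectivity scores, both analyses will fit sizeable correlations to noise, and the larger battery will fit more. But the residualisation, principal components and canonical weights are all learned on training participants, and each adolescent's visits stay in one fold. A component fitted to noise therefore has an expected held-out correlation of about zero, however many measures went into it. Permuting whole participants keeps the dependence among repeat visits in the null distribution.

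The extra components do mean extra tests, and the correction accounts for those. The thresholds are 0.05/44, about 0.0011, and 0.05/82, about 0.0006. Each battery then has at most about a 5% chance of yielding even one false component. Around 10,000 permutations or more will be needed to resolve those thresholds.

What remains of the size difference works against executive control. Estimating 82 weights from the same people adds noise, which lowers held-out correlations somewhat, and those correlations face a stricter threshold. This could cost a borderline component, but strong links should survive in both analyses. Equally strong links may mix or swap order between folds, again in both batteries.

I'll run the analyses as planned, with both batteries intact, and carry the significant patterns into the developmental models. A clear excess for executive control would count against my assumption of equally many, equally strong links, since battery size would not explain it.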